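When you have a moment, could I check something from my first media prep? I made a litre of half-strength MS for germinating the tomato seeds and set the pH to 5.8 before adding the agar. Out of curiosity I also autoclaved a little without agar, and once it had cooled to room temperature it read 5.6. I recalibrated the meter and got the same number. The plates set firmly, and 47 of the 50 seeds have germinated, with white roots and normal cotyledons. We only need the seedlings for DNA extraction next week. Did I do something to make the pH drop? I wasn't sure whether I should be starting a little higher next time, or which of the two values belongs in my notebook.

You did nothing wrong. A drop from 5.8 to 5.6 is entirely normal after autoclaving. MS is only weakly buffered, especially at half strength, and heating causes small chemical changes, such as slight precipitation of salts and breakdown of any sugar, that commonly lower the pH by a few tenths. Your meter was reading correctly both times.

Keep setting it to 5.8. The pH in a recipe conventionally means the value before autoclaving, so this shift is already allowed for, and 5.6 suits tomato perfectly well. Firm plates, white roots and 94% germination are good evidence that the medium is doing its job. I'd only investigate if a future batch stayed soft or came out near pH 5 or below, and then I'd check the meter calibration and whether the medium had been heated for too long.

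Both values belong in your notebook, labelled with how you got them. You could write, "Half-strength MS, adjusted to pH 5.8 before adding agar and autoclaving. An agar-free sample read pH 5.6 at room temperature after autoclaving." It is worth noting that the sample had no agar, because agar can shift the pH slightly too. In a methods section you would just report 5.8 before autoclaving, and there is no need to measure it afterwards for every batch.

Your seedlings can stay on these plates until next week. When you harvest, take about 50 to 100 mg of cotyledon or young leaf per prep, or whatever your kit specifies, and keep agar out of the tube, since it can interfere with extraction and PCR. Blot off any moisture, then extract straight away or freeze the tissue at minus 80°C.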